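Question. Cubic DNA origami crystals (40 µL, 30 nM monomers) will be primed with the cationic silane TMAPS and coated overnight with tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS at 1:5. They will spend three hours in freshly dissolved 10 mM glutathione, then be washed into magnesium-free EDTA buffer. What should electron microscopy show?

Model answer. Oxidised glutathione is an obvious concern, but this solution is fresh.

More important is that two precursors compete to build one solid. The faster can establish a continuous framework before the slower contributes much, so the product may behave like its minor ingredient.

Here TEOS probably outruns bulky BTDS, laying down silica with no disulfides to cut. The crystals may therefore remain intact, wrongly suggesting that BTDS cannot make a removable coat. Results differ between laboratories, so this prediction needs testing.

Even a fivefold excess of BTDS does not ensure degradability. To obtain it, omit TEOS and compensate for slower growth with a large dose. Add about 1.9 µL of undiluted BTDS to the primed crystals, warm from 4°C to room temperature over eight hours, and shake overnight. Incubate both formulations with and without glutathione, wash, and challenge in EDTA buffer for at least three hours. A degradable coating should lose its protection only after reduction.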